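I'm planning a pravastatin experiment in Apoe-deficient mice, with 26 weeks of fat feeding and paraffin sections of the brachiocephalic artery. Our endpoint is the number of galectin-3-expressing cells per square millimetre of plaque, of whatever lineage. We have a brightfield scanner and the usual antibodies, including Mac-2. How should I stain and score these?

Best answer: With a single antibody, ask whether your target includes forms that it can't see, since those will register as nothing. Antibodies to an HIV envelope subunit, for instance, can miss the precursor containing it, for unknown reasons.

In plaques, that trouble arises when Mac-2 is used to count all macrophages. Many lack its antigen, especially in advanced, untreated lesions, so a statin's effect can be hidden unless CD68 supplies the total.

But that antigen is galectin-3, and cells expressing it are exactly what you want. Negative macrophages don't belong in your count. Use ordinary Mac-2 staining with a nuclear counterstain, count across the plaque in three to five sections per mouse, and report galectin-3-positive cells per square millimetre.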